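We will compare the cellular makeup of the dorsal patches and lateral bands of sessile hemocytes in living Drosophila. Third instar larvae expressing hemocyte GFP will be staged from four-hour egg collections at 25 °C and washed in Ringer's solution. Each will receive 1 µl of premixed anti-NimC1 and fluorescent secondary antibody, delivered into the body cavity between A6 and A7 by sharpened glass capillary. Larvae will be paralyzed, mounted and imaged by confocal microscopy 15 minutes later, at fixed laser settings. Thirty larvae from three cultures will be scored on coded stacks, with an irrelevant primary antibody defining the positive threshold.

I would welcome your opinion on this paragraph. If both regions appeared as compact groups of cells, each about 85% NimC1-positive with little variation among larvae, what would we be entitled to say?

The obvious reading is that the dorsal patches and lateral bands have much the same makeup, each consisting mainly of NimC1-positive plasmatocytes. The design supports that comparison well. Larvae are closely staged, imaging settings are fixed, scoring is blind, and an irrelevant antibody sets the threshold for nonspecific labelling. Each larva also supplies both regions, so differences in dose or age between animals largely cancel.

The step most capable of undoing this reading is the injection. One microlitre is a large addition to a larva weighing roughly 2 mg, and mechanical disturbance can release sessile hemocytes into circulation. Fifteen minutes might not allow them all to resettle, so could the images show only an unrepresentative remnant?

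For that to create a false similarity, the injection would have to remove many cells, do so selectively by cell type, and bring two originally different regions to the same percentage in larva after larva. Substantial disruption should instead leave sparse or ragged clusters, with results that vary according to needle placement and handling. Here both regions remain compact and the proportions vary little. Some cells may well detach, which would matter for absolute counts, but modest losses would barely move these percentages. The figure of 85% is also in keeping with a population dominated by plasmatocytes.

The straightforward interpretation therefore holds. You would be entitled to say that, in third instar larvae under these conditions, NimC1-positive plasmatocytes make up about 85% of the GFP-marked hemocytes in both the dorsal patches and the lateral bands, with no appreciable regional difference in that proportion. Present each region's mean and the mean within-larva difference with its confidence interval, using the thirty larvae as replicates, and describe the remaining 15% as NimC1-negative hemocytes.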